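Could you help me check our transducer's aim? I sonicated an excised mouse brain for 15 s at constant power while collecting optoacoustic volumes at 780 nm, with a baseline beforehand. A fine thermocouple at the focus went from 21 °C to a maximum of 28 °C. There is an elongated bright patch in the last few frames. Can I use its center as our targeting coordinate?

Map (signal − baseline)/baseline just before switch-off, and take the center of the strongest gain as your coordinate. That reading can fail during ablation, when coagulated brain scatters more light and the core may dim under continued heating. Your sample reached only 28 °C, far too cool to coagulate, so the gain simply follows warming. Labs report mixed results on how these signals behave, so check that your focal trace climbs or levels off until switch-off and recovers afterward. Then go ahead and align to it.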